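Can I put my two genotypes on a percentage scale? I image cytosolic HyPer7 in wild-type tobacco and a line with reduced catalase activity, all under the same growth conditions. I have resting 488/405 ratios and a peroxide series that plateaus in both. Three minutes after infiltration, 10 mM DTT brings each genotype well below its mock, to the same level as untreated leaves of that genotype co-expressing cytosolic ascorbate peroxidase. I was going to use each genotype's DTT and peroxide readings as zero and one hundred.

Yes, go ahead with those endpoints.

The time to worry is when a change in redox balance makes DTT oxidise the sensor, probably because the stressed tissue produces peroxide. This can happen in salicylic-acid-depleted or peroxidase-overexpressing leaves. The supposed zero then sits too high, and that genotype looks less oxidised than it is.

A low-catalase line is a reasonable place to look for this, but your description settles it. DTT lowers the ratio against mock in both genotypes, and it goes as low as ascorbate peroxidase does in the same compartment. You therefore have two independent treatments agreeing on the floor, and no reason to borrow wild-type endpoints.

For each genotype, take Rmin from DTT alone and Rmax from the peroxide plateau in leaves without the added enzyme. Then calculate 100 × (R − Rmin)/(Rmax − Rmin), where R is the resting ratio. Show the raw ratios alongside the percentages, as you normally would. Call the result an oxidation index, since it does not tell you the concentration of peroxide.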